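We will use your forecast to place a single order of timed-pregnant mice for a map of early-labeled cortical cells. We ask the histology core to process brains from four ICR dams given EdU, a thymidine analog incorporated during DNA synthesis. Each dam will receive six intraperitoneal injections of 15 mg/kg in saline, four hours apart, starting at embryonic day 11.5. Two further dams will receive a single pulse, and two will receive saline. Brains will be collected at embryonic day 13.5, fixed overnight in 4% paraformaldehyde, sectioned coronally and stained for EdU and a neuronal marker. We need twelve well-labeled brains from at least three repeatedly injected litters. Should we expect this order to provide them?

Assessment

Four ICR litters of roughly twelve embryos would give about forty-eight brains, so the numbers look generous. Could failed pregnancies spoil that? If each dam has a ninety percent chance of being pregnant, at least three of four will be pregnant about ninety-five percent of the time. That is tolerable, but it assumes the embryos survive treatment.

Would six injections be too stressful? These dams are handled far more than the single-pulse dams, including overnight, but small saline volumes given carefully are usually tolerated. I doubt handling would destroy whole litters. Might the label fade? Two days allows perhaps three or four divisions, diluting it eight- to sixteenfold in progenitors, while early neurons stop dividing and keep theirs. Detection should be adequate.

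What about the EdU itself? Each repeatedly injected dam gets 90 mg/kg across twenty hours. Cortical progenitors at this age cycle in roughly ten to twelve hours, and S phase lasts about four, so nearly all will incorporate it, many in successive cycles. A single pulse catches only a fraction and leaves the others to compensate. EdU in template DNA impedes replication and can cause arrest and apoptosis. How much survival does this experiment actually ask for, though? Collection comes only twenty-eight hours after the last injection, and about six days before birth. Injury to some progenitors is a long way from the death of a whole embryo, and 90 mg/kg spread over most of a day is less than twice a common single dose. If the pups had to be reared, I would worry much more, because even modest developmental harm or a stressed mother can cost a litter at delivery or during nursing. These embryos face neither test. They need only be intact at day 13.5, and the early neurons being mapped have stopped copying their DNA, so they are the cells least exposed to replication damage. Three litters would also supply about thirty-six embryos, leaving room to reject two in three.

I would place the order as planned, and I am fairly confident it will give twelve well-labeled brains from at least three litters. When the sections arrive, compare cortical thickness with the saline group, since subtler toxicity remains possible.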